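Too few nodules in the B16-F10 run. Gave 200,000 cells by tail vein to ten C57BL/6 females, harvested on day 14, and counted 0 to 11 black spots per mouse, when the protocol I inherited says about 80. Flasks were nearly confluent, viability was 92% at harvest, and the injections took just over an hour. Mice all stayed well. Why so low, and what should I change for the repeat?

Most likely the cells were in poor condition to colonise by the time they went in. Nearly confluent B16-F10 tend to seed less well, and an hour in suspension adds settling, clumping and death, none of which your harvest viability captures. The dose and day 14 harvest are both standard. Partly missed injections are the next suspect, and a stock that has lost potency comes third.

Plot the counts against injection order, if you have it. A decline points to the wait, while scattered zeros, especially with blebs, resistance or pigmented growth in the tail, point to delivery. Since even your best mouse had only 11, I suspect the culture state contributed throughout.

For the repeat, thaw an early vial, test for mycoplasma, and passage two or three times, harvesting at 50 to 70% confluence. Trypsinise briefly, quench, wash twice in cold calcium-free HBSS or PBS, and pass through a 40 µm strainer. Resuspend at a million cells per mL for 200 µL per mouse. Keep them on ice and prepare two batches so that each goes in within 30 minutes. Mix before loading each syringe, one mouse at a time, and recheck the count and viability of the leftovers.

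Warming the mice for five to ten minutes makes the injections much quicker. Use a 27 to 30G needle and start well down the tail, so you can retry higher up. The plunger should move freely and the vein should clear. Record any doubtful injection as you go.

Before committing a full cohort, try five mice at 200,000 and five at 400,000, aged six to eight weeks, with your best injector. If only the higher dose gives useful counts, adopt it. If both stay low after clean injections, buy fresh authenticated cells. Do also put the existing lungs under a dissecting microscope if you kept them, because B16 can lose pigment and pale nodules are easily missed.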